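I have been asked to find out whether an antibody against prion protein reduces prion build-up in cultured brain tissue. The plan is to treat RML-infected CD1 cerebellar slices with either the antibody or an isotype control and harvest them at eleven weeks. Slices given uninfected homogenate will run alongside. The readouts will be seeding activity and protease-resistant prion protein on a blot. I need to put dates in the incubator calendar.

Eleven weeks in wild-type slices makes me pause, because that schedule fails when the aim is to save neurons. In this system, neuronal and synaptic staining does not drop detectably below that of uninfected cultures until about day 140. A protection experiment stopped at week eleven would have nothing to rescue, and I would need a pilot running to 24 weeks.

But both of my readouts measure the prions themselves. RML rises about tenfold every 12 days in CD1 cerebellar slices and reaches its plateau at roughly day 77, which is my harvest day. The isotype group should by then carry plenty of prions for the comparison. The date at which neurons begin to suffer has no bearing on that measurement.

I will process all the groups together, compare equal amounts of total protein, and use the uninfected slices to establish background. My report will describe the antibody's effect on accumulation, since that is the question I was given. The harvest goes in the calendar for day 77, as planned.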